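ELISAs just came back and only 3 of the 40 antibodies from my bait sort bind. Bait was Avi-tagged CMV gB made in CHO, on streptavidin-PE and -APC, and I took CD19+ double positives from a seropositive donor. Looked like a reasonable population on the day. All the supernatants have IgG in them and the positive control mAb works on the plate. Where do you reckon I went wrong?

Most likely you sorted cells that bind something other than gB. Both probes shared streptavidin, biotin and the Avi tag, so cells recognising those land on the same convincing diagonal. Gating on CD19 alone also admits sticky naive and IgM cells, whose weak binding disappears when expressed as IgG.

The other real possibility is that the ELISA misses true binders. If your plate antigen differs from the bait, or direct coating distorts it, a control mAb against a linear epitope could still work.

Before sorting again, test all 40 against the actual bait captured on streptavidin, streptavidin alone, an unrelated Avi-tagged CHO protein, and blocked wells. Use about 1 to 10 µg/mL IgG where possible, since dilute supernatants can hide modest binders. Binding only to captured gB means the ELISA was at fault, while binding to the controls identifies reagent specificity or stickiness. Check the sequences too, as mostly unmutated IgM points to the gate.

Next time, preincubate for ten minutes with that unrelated protein on streptavidin in a third colour. Index sort live, single, CD3/CD14/CD16-negative, IgG-positive B cells that bind both baits but not the decoy. Load the colours separately, quench with free biotin, spin out aggregates, and titrate until a seronegative donor is nearly blank. If purity stays poor, culture single cells and screen their supernatants before cloning.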